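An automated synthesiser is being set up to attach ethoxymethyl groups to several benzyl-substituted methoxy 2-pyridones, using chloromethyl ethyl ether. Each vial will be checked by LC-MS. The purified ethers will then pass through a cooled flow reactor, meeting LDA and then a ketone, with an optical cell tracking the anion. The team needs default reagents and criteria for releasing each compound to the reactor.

The usual design would dispense silver carbonate and release any single peak of the correct mass, but this can pass pure N-protected material. With this chloromethyl ether, silver's customary oxygen selectivity can reverse, and weakly polar solvents also favour nitrogen.

Consider what each detector measures. LC-MS reports a mass shared by both isomers. The optical cell reports a coloured anion, which the N-isomer can form without ever adding to the ketone. Neither detects the mistake, so the workflow needs different reagents and a measurement of connectivity.

Program each vial with pyridone at 0.3 M in dry DMF, 2 equivalents of DIPEA and 3 of the chloromethyl ether, containing its carcinogenic vapour. Allow 3 hours at ambient temperature before aqueous workup and chromatography. Budget for about a fifth of the product being N-alkylated. Release fractions whose acetal carbon lies near 91 ppm, and hold those showing 71–78 ppm instead.

Generality is poorly established, so take a crude NMR of every vial and try each addition on a small scale before committing the feed.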